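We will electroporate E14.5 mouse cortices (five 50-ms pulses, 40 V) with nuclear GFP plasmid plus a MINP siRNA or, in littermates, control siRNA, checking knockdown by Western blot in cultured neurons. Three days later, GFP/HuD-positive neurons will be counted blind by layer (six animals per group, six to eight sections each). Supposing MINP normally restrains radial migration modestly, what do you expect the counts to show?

Let's sketch where the control cells will be. At E14.5 we label progenitors lining the ventricle, which are mainly making upper-layer neurons. Three days later their offspring are still travelling, with many in the intermediate zone, some crossing the cortical plate and the earliest near its top. That gives us room to see an advance. If nearly all control neurons had already arrived, faster migration would be hidden, but that is unlikely at E17.5.

We should consider whether the siRNA could shift cells by silencing partly matching transcripts. A control siRNA doesn't share those targets, and the Western blot establishes knockdown without establishing specificity. To overturn our prediction, however, this particular sequence would have to slow migration enough to cancel the effect of losing MINP. That is possible with a modest phenotype, but nothing here points to it. Nonspecific damage also tends to stall neurons, making it a less natural explanation for an advance. A second siRNA or a resistant rescue construct would strengthen the attribution without changing what we expect.

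We might also ask whether earlier differentiation could give neurons a head start. Counting GFP/HuD double-positive cells keeps progenitors out of the denominator, although it doesn't fix each neuron's birth date. The counts therefore measure position rather than speed, but we have no particular reason to invoke altered neurogenesis under the stated assumption.

We expect a modest outward shift after MINP knockdown. A larger fraction of GFP/HuD-positive neurons should lie in the cortical plate, especially its upper part, with correspondingly fewer in the intermediate zone and deeper positions than in control littermates. The distributions should overlap considerably, and the difference will be clearest as a percentage of each animal's labelled neurons, since electroporation efficiency will vary.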